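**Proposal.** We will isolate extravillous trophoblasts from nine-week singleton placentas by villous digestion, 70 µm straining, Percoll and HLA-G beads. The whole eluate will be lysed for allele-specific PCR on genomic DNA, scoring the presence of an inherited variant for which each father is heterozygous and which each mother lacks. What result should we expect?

**Review.** Maternal carryover is the customary concern, but these mothers cannot contribute the variant. A subtler issue is that one marker defines the material, so another population's signal could pass for the target's. That happens with the nerve marker PGP9.5, which in mouse heart homogenates comes mostly from muscle.

HLA-G selection from villi does bring along multinucleated syncytiotrophoblast fragments, probably because they are weakly positive. In expression studies they inflate hormone transcripts, and must be separated by size under a microscope. To mislead, however, they have to differ from the target in the property measured. Both come from one conceptus and carry the same inherited alleles.

Expect about half of the placentas to score positive, whatever their fragment content. Wash and lyse the whole eluate as proposed, and run the PCR with its ordinary positive, negative and amplification controls. No picking is needed.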